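A hasty reader would score every O4-positive cell in a reprogrammed rat fat culture as a new oligodendrocyte, the cell that makes brain myelin. However, a single reprogramming factor, Sox10, induces this marker without full conversion, so the score exaggerates success.

Similarly, the Legiolert water test counts brown or cloudy wells as Legionella pneumophila, although other bacteria can give that signal. An outlet colonised by one of them resembles a stubborn Legionella hot spot. In each case, the signal has more sources than the count allows for.

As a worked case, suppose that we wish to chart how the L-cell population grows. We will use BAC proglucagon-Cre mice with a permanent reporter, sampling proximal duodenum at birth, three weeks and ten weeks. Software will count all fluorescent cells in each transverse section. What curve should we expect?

The count equates one signal with one identity, so any second source will swell it. Fluorescent cells correspond to the cloudy wells, and identifying them independently corresponds to checking what grew. If another labelled population emerges with age, its arrival will be read as L-cell expansion.

With this driver, one does. Labelled, hormone-negative mesenchymal cells of uncertain origin are undetected in villus cores at birth, sparse around day 10 and clustered by day 18. Expect both later points to be too high, by an amount that must be measured. At every age, stain for GLP-1, vimentin and α-smooth muscle actin. Plot epithelial GLP-1 cells as one curve and labelled lamina propria cells as another.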